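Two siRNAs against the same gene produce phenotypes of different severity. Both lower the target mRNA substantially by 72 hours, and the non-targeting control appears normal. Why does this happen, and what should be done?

The likeliest explanation is that the harsher siRNA has an additional off-target effect, usually because its seed region represses other transcripts as a microRNA would. A non-targeting control has a different seed, so it cannot reveal this.

The other main possibility is unequal protein depletion. Knockdowns of 80% and 95% both look substantial, yet leave a fourfold difference in what remains, and one siRNA may act sooner. Less often, the two hit different isoforms, which mapping them onto the annotated transcripts will show.

Start by titrating both from about 0.3 to 20 nM, measuring protein and phenotype at 48, 72 and 96 hours. If severity follows protein loss along the same curve for both, the difference is potency. If one is harsher at equal depletion, suspect an off-target effect. Add two more independent siRNAs, and use the lowest effective doses.

The strongest test is rescue with an siRNA-resistant cDNA expressed near normal levels, since whatever it reverses is on-target. A quicker alternative is a C911 control, in which bases 9 to 11 are replaced by their complements. This preserves the seed but largely abolishes target cleavage, so a persisting phenotype points to an off-target.

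If the results stay ambiguous, use CRISPRi or a knockout. Until then, attribute only the shared phenotype to the gene.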